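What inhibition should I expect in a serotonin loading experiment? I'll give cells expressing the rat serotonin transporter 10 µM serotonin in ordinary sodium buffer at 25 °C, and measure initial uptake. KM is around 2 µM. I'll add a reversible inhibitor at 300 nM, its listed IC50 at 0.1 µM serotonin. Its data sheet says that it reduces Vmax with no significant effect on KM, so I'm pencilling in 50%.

Your estimate assumes that the inhibitor meets the same target after a hundredfold rise in substrate. But a working carrier spends most of its time waiting at the bottleneck of its cycle, which may leave it in quite a different shape from the resting one. Anything that binds the waiting form better becomes more potent as substrate rises.

For this transporter, the bottleneck is the potassium-bound return to the outside. It faces mainly outward at 0.1 µM serotonin and largely inward at 10 µM. If your compound leans towards the inward form, its IC50 could drop to around 100 nM, giving about 75% inhibition and half the uptake you expect. That threefold figure rests on thin evidence, so take it as a guide. The data sheet doesn't exclude it: with Vmax halved, KM would fall only from 2 to about 1.3 µM, well within the usual uncertainty.

So 50% is possible, but a lower Vmax and a seemingly steady KM aren't enough to predict it. First titrate the inhibitor fully at 0.1, 2 and 10 µM serotonin in one session. Stay within linear uptake, and use the preincubation planned for your loading experiment, since earlier exposure to serotonin may affect the shift. Compare the lowest and highest concentrations as an IC50 ratio with a confidence interval before calling the compound noncompetitive. For a curve of ordinary slope, your expected fractional inhibition is then 300/(300 + IC50), using the nanomolar IC50 at 10 µM.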